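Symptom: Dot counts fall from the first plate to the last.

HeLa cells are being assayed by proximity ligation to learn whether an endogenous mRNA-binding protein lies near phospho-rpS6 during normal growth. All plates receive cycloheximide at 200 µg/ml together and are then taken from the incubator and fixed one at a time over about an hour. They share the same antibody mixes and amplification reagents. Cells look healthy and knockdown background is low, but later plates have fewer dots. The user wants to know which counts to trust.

The telling detail is that the last plates spend an hour alive in high-dose cycloheximide. The drug holds ribosomes on mRNA, but a partner that depends on active translation may leave. Such exposure can also bring on eIF2α phosphorylation, which indicates initiation arrest. Trust none of the counts until you have a drug-free reference.

1. Correct the exposure first. Stagger additions so that each plate gets 100 µg/ml for 15 minutes at 37 °C and is fixed immediately. Do not switch to emetine untested, since it too can lower the signal.
2. Fix a vehicle-only plate alongside. The mild pulse should give about the same count.
3. Use 200 µg/ml for one hour deliberately, as a disruption control, and treat another plate with puromycin. Both should lose many dots if the association requires translation.
4. Blot duplicate cultures for phosphorylated and total eIF2α. Include your protein and phosphorylated and total rpS6 to catch changes in available epitope.
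5. Convert dots per cell to a retained fraction using (treated − knockdown)/(vehicle − knockdown).
6. Adopt the pulse when this fraction is about one and eIF2α phosphorylation matches vehicle. If it fails either test, use less time, less drug or fixation alone.
7. Verify on sucrose gradients that the protein runs with polysomes after the pulse and shifts out after puromycin.

These checks matter because the guidance derives from a single RNA-binding protein and cannot predict the size of your loss. The separate contributions of dose and time are unknown, and eIF2α phosphorylation has not been shown to cause the drop. Very short emetine exposure might be harmless. Nascent chains, core ribosomal proteins and factors that bind stalled ribosomes may respond differently.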